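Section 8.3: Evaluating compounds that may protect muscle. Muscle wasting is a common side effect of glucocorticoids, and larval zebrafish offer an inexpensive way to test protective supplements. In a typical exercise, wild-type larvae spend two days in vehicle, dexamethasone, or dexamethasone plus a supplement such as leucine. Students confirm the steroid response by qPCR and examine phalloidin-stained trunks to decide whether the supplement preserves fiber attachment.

Protection is measurable only when the steroid alone produces damage. Larvae taken straight to fixative often show none, perhaps because they seldom load their muscles.

To expose the weakness, move awake animals into medium at 39 °C for one hour after dosing, which provokes swimming. Then anesthetize, fix at once, and count curled fiber stumps on coded slides. Retain unwarmed siblings for comparison. Experience with these conditions is limited, so adjust the time until steroid alone causes modest detachment and vehicle causes almost none. Observe activity too, since a sedating compound could mimic protection against the challenge.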